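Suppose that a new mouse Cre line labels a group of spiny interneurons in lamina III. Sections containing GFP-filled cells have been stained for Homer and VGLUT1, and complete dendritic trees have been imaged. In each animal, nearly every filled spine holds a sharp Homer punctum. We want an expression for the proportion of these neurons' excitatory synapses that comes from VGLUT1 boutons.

Each synapse enters the data only if it stains. With A synapses from VGLUT1 boutons and B from elsewhere, detected with probabilities p and q, we measure pA/(pA + qB). On GRPR neurons, weak Homer staining lowers these probabilities, perhaps unequally, which calls for viral PSD95-tagRFP. Here, however, nearly every spine stains, supporting p ≈ q ≈ 1. The expression reduces to A/(A + B), so ordinary Homer counting serves. Mark puncta throughout the trees with VGLUT1 hidden, reveal that channel, and divide the apposed count by the total.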